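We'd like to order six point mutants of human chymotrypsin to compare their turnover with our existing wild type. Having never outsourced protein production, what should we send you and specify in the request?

I'm an AI and can't make the proteins, but a contract protein production company can. Ask for seven: your six mutants and a fresh wild type made alongside them. Otherwise, differences in host, tag or activation could look like effects of the mutations. Your existing wild type then serves as a useful cross-check.

Send the verified sequence and plasmid map of your wild type, its accession and isoform (CTRB1 or CTRB2), and your production and assay protocols. Supply each mutant as a full protein sequence, because conventional chymotrypsinogen numbering differs from precursor numbering. Providers usually synthesise the DNA, so files are generally enough.

Specify the same vector, host, expression temperature and purification throughout, with coding sequences differing only at the mutated codon. Have poor producers scaled up without changing codons or temperature, since either may alter folding and apparent turnover, at least in E. coli. Use your existing system if it works well. Otherwise, I'd request chymotrypsinogen secreted from HEK293 cells with a C-terminal His tag. Pichia suits larger amounts, while E. coli is cheaper but usually requires refolding. About 1 mg each at 95% purity is ample for peptide substrate kinetics. Ask for gels, intact masses, size exclusion traces and fresh resin for each variant, since a trace of wild type can swamp a weak mutant. Request small frozen aliquots in an agreed buffer without protease inhibitors.

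I'd take delivery as zymogens and activate all seven in parallel with about 1% TPCK-treated trypsin by mass, following activity to a plateau. Then titrate the active sites, because turnover calculated from total protein is unreliable. Very weak mutants may not titrate, so confirm their activation on a reducing gel. If you lack the setup, have these steps quoted too.

Get two or three quotes covering timing, plasmid ownership and charges for failed expression. Make the wild type a pilot, and test it yourself before approving the rest.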